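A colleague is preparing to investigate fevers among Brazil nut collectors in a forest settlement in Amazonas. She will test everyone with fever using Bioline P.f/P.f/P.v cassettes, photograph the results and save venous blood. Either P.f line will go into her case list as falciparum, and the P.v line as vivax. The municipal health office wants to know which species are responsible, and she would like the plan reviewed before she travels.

Some *Plasmodium malariae* and *P. ovale* infections produce just one test line on this cassette, the falciparum pLDH line at T2. Her list would call them falciparum, and the missing HRP2 line (T1) could then raise a false alarm about hrp2/3 deletions. True falciparum sometimes looks identical, and malariae can make T2 dark, so her photographs will not settle it.

The main change I recommend is to identify the species independently for every T2-only patient. Either an expert's reading of a blood film or PCR for falciparum, vivax, malariae and ovale will do. Treatment covering falciparum should start straight away. When the answer arrives, she can consider deletion testing for falciparum or relapse prevention for ovale.

In the interim, I would try listing these patients as "malaria positive, species unresolved", outside the falciparum total. The value of that convention has yet to be demonstrated, and if deletions are common locally, leaving the cases unconfirmed would make her total too low.

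Laboratories have had mixed results with this reaction, so she should also examine the lots she is taking. A reference laboratory may have records or stored blood from about ten PCR-confirmed single-species malariae or ovale infections. She should choose them whatever their rapid tests showed, tabulate their lines, and make sure that falciparum and uninfected controls read properly.

One lone T2 among the malariae or ovale samples is enough to keep individual confirmation in place. Finding none is still compatible with up to roughly three in ten reacting. In that event, she would need PCR to show falciparum in a run of her own T2-only patients before trusting the pattern.

I would approve the trip once the case list has an unresolved category and a laboratory has agreed to identify those samples.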